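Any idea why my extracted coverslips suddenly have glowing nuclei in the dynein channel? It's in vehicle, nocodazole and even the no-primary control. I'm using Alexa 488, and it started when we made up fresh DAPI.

The new DAPI is probably too concentrated. Its emission tail reaches into the green, and UV exposure can also convert it to a form that is excited by blue light and looks like Alexa 488. Either would appear regardless of treatment or primary antibody.

Check the dilution, particularly for a mix-up between mg/mL and µg/mL. Remake it at 0.1 to 0.5 µg/mL, stain for five minutes and wash three times in PBS. Make sure your mountant doesn't also contain DAPI.

For a quick test, find an unexposed field on the no-primary coverslip using transmitted light. Image green, illuminate DAPI for 30 seconds, then image green again. If the nuclei brighten, it's photoconversion, so capture 488 first and stop finding cells under UV. If they glow only while the UV or 405 light is on, it's bleed-through, so acquire sequentially with a narrower green window, around 500 to 550 nm.

If they glow before any UV, compare DAPI-only and secondary-only coverslips. Green with DAPI alone suggests gross overstaining or a contaminated stock, so try a new vial. Green with secondary alone calls for spinning, diluting or replacing that antibody.

Your existing coverslips may still be usable in fresh fields, provided the no-primary control is dark with the same settings.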